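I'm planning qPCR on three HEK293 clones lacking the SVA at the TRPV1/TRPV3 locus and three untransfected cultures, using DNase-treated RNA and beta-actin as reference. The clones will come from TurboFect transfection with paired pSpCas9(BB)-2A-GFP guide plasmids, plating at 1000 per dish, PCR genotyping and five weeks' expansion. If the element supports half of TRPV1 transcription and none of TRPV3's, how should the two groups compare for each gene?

The SVA has to be lost from every copy of the locus, and HEK293 cells often carry more than two. After cutting, it can be discarded, rejoined or inverted, and without GFP sorting a picked colony could also include unedited neighbours. A short deletion product amplifies preferentially and can hide a retained, GC-rich SVA. One functional copy in three would leave TRPV1 at roughly 67% rather than 50%. That still gives a decrease, and confirming loss of both SVA-flank junctions largely settles it.

The clones also undergo transfection and a single-cell bottleneck that the controls skip. Five weeks of division should remove the transient plasmid, transfection stress and any TRPV1 message made before editing. Heritable clonal differences can remain and may be appreciable, but they have no particular reason to cancel a twofold effect across three independent clones. Unedited sibling clones would help attribute any surprise.

From there, transcription becomes steady-state RNA and then cDNA. Deleting an intergenic element should leave the message's stability and amplicon unchanged, and extraction losses should cancel against beta-actin. Both targets are scarce in HEK293, so residual genomic DNA could flatten the difference, but it would need to rival the cDNA signal. That is unlikely after DNase, provided no-RT wells come up at least five cycles later.

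You should therefore expect the clones to have about half the normalized TRPV1 RNA of the untransfected cultures, a ΔΔCt of about +1, while TRPV3 should be about equal, with a ΔΔCt near zero.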